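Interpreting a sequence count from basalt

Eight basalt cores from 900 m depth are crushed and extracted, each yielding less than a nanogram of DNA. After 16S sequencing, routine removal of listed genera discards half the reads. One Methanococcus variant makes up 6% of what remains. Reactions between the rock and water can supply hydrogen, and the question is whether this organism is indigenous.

Suppose the rock contributes R copies of the variant and handling adds C, among T total templates. Ignoring amplification bias, its read share is (R + C)/T. Discarding a fraction f of reads from other taxa gives

p = (R + C)/[T(1 − f)].

Here f = 0.5, so the 6% began as 3%. Filtering shrank the denominator and left C untouched.

Residence requires R > 0, which p alone could show only if C were known to be negligible. Absence from a contaminant list cannot guarantee that, because the lists rest mainly on bacterial surveys and methanogens do occur in extraction blanks. Available hydrogen places no limit on C either, and no typical value is established.

We therefore need observations where R = 0, which field, drilling-supply, extraction, and no-template controls approximate. They reveal C only if sequenced with the samples' archaea-detecting primers. Compare the exact variant's unfiltered counts and prevalence, checking that rich samples have not leaked into blanks.

Recurrence in cores with absence from controls supports probable residence. Comparable representation in controls indicates possible contamination.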